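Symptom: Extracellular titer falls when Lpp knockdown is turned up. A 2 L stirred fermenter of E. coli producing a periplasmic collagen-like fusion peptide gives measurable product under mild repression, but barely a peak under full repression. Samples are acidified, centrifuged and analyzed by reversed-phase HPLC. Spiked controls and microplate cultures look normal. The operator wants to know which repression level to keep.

Likely cause: The peptide may be present but enclosed in outer membrane vesicles that acid fails to open. Free spikes and microplate samples cannot exclude this.

Remedy: Before choosing, heat untreated, unfiltered supernatant from both conditions in SDS sample buffer. Run dilutions on a Tricine gel with purified standards, stain with Coomassie, and quantify intact bands within the linear range. Divide band micrograms by microliters of original supernatant for g/L, and compare conditions on those values. Reinstate HPLC for each condition only after it matches the gel on early, middle and late fermenter samples.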